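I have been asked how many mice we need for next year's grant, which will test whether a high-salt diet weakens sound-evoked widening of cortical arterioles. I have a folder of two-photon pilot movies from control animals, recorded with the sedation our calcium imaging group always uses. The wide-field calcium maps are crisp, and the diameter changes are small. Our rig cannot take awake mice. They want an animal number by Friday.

The number depends on how much controls dilate, so I first need the drug record. It lists chlorprothixene, which can nearly abolish arteriolar dilation while wide-field calcium looks normal. Those crisp maps tell me nothing about the vessels. If controls barely respond, salt has almost nothing to reduce, and I would be powering a study of noise. Longer sounds would not fix that.

I will request a new pilot on about 1% isoflurane, with no chlorprothixene even as premedication. Dilation should arrive later than in awake mice but be preserved or larger. Above roughly 1.5%, it reportedly shrinks.

Once resting diameter settles, I will play 2 seconds of 80 dB white noise, letting the traces set my peak window and trial spacing. From trial averages I will calculate 100 × (peak − baseline) / baseline, then use the between-mouse variation for the power calculation.

The drug evidence is thin and labs disagree, so I must see control dilation clearly exceed silent-trial fluctuations. Friday's number will have to be provisional.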